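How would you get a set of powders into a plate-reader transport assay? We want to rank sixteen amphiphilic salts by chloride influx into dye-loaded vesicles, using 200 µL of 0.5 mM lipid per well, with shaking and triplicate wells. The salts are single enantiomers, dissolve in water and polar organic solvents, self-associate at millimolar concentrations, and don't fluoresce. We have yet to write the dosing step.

Of the properties you list, self-association bears most on that step. Any convenient stock will be concentrated enough for the molecules to interact, and the solvent can alter what they form. A ranking can then reflect how the compounds were introduced as well as how well they transport.

Water will look like the natural choice, but it might send useful candidates to the bottom of your list. With a chloride electrode, some urea-carboxylate amphiphiles transport from DMSO stocks and show no significant activity from plain water. Yet some are similarly potent from DMSO and 95:5 water/ethanol in a pH-gradient assay. The difference has not been explained, and labs do not all find the same thing, so for your plates it is a possibility to test.

Begin by dissolving everything at 5 mM in neat DMSO. Transfer 2 µL straight into each well and mix at once, which gives 10 mol% and about 1% DMSO. Skip the customary intermediate plate of buffer dilutions. Vary the dose by volume, since stock concentration can affect aggregation, and let leakage in matched solvent wells set the ceiling.

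On the first plate, also dose three or four representative salts from water and from water/ethanol, using the same vesicles and doses, and compare the blank-subtracted responses. Publish the ranking with its stock solvent and concentration, and give any compound that fails from an aqueous stock a run from DMSO before listing it as inactive.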